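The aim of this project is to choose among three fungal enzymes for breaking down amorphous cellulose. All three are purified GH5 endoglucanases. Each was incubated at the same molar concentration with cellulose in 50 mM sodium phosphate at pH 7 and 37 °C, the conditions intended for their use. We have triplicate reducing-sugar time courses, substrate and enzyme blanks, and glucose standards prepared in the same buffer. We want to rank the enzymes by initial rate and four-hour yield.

The analysis will use the phosphate data as collected. Buffer choice needs special attention with lytic polysaccharide monooxygenases, because in some of them phosphate slows reduction of the active-site copper and hastens inactivation during peroxide-driven turnover. Those enzymes call for separate buffer comparisons of reduction, initial rate and lifetime. GH5 endoglucanases, however, are hydrolases. They have no catalytic copper and use neither reductant nor peroxide, so that problem cannot arise here.

We will subtract the blanks and convert the signals to glucose equivalents using the standards. For each replicate, we will fit a line to the early, linear portion of the time course and divide its slope by the enzyme concentration. We will take the four-hour yield directly from the corrected measurement at that time.

Rates and yields will be reported as means with standard deviations and compared by one-way analysis of variance, followed by Tukey's test. The ranking will state the buffer, pH and temperature, which already match the intended use. No additional buffer series is needed.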